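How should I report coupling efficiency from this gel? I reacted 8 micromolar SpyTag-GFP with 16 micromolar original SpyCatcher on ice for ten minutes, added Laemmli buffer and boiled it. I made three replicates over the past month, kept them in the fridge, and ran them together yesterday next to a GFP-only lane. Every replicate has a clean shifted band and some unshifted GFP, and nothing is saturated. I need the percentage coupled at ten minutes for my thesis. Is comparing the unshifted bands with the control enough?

That calculation is fine, but these samples can only support "at most this much had coupled at ten minutes." For an actual estimate, redo the reactions and run them immediately after boiling.

Your tubes contained unreacted GFP and spare SpyCatcher for up to a month. Boiling in Laemmli buffer does not necessarily keep them from reacting, and refolding of some SpyCatcher is a possible explanation. Because the linkage is permanent, storage can add conjugate that another boil won't take away. A clean band looks the same whenever it was made.

The overestimate could be as large as roughly twofold, though that rests on very little evidence. How it varies with time and temperature is unknown, so don't rescale your numbers.

Do this instead:

1. Have a gel waiting before you mix the proteins.
2. Time the replicates to end together, or run each on its own day with the same GFP-only control.
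3. At ten minutes, add the buffer, heat to 95 °C for five minutes, then load and run.
4. Compute 100 × (1 − U/U0). Here U is unshifted GFP in the reaction and U0 is GFP in the equally loaded control.

If you want to bank samples later on, earn that with a test. Take one partially coupled reaction, run some now, and run the rest after the longest time you would keep it, including any thawing or warming. As a second control, boil GFP and SpyCatcher individually, combine them at 8 and 16 micromolar, and run the mix both straight away and after that same wait. Go ahead only if storage changes the reaction's value by no more than replicate variation and the mix shows negligible product.

Quenching with plenty of free SpyTag peptide before boiling and freezing at −80 °C is worth trying, but it is unproven and needs the same test.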